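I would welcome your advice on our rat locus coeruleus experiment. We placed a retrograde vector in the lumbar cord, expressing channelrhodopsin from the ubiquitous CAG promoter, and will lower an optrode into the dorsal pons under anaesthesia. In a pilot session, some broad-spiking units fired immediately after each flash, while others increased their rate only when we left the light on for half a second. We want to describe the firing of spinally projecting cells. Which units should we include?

Require prompt, reliable, tightly timed spikes after brief pulses, and leave units that respond only to prolonged light out of your identified group.

There is a setting in which I would advise otherwise. When only noradrenergic cells express the opsin, slow excitation most likely reflects a small photocurrent, since activating those cells appears to inhibit their neighbours. Long-pulse responders can then be accepted, although experience varies among labs and you would need to verify that in your own animals.

Your CAG promoter is nonselective. Other spinally projecting neurons, including glutamatergic ones, can express the opsin, and their cell bodies or axons may lie under your fibre. A slow increase could therefore be synaptic, so follow the standard procedure.

1. Search ventrally in the nucleus, using light to reveal silent cells. Record two minutes of baseline, and look for broad spikes and a burst followed by a pause after contralateral hindpaw pinch.
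2. Deliver about fifty 5 ms pulses, a few seconds apart, at a fixed power.
3. Measure the delay to the first spike, its standard deviation and the fraction of pulses that evoke a spike. Confirm that the response exceeds what baseline firing would predict.
4. Apply limits chosen in advance from your pilot. A delay within 10 ms, jitter within about 2 ms and responses on most trials are sensible starting points.
5. Accept a unit only if its light-evoked waveform also matches its spontaneous one. Report slow responders separately as light-modulated cells of unknown projection.
6. Where possible, stimulate the cord and check that spontaneous spikes collide with antidromic ones.
7. Recover the electrode track, stain for dopamine β-hydroxylase to see which cell types were labelled, and run the light protocol in opsin-free rats.

Your sample will favour strongly expressing cells, which you should state. With this vector, that cost is justified by the protection against false identifications.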